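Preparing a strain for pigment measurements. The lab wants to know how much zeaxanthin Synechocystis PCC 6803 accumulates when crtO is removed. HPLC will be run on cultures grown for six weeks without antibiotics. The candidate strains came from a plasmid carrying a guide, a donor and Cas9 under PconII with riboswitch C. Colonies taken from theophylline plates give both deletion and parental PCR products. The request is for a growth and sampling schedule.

The parental PCR product matters most here. These candidates retain intact crtO, and its share of their roughly twenty chromosome copies can drift over six weeks, so HPLC would not describe a null mutant. PconII tends to supply too little induced Cas9, and riboswitch C combines low output with leak. Remake the strain before scheduling samples.

1. Express untagged Cas9 from Ptrc with its 5′ UTR, constant region and riboswitch B, because complete editing needs ample induced enzyme as well as a quiet uninduced state.
2. Put the guide, 350 bp donor arms and a PnrsB-driven, LVA-tagged MazF on the same vector. The tag limits premature killing.
3. Select without inducer to establish the plasmid, then plate on 0.25 mM theophylline. More inducer mainly costs survivors.
4. Genotype green colonies after 10–14 days, and reinduce mixed ones. Experience covers few loci, so verify every clone.
5. Cure on nickel and check for loss, since RSF1010 vectors persist even without antibiotics.
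6. Grow independent cured clones beside wild type, and repeat the PCR at harvest to confirm what was measured.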